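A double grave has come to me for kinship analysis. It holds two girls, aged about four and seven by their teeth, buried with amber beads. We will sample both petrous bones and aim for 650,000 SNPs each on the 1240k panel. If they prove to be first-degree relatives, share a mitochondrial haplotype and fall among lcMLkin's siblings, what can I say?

Would I be letting one statistic choose between two possible relationships? That is risky, because a displaced value gives no sign of being displaced. Even with ample SNPs, lcMLkin can give parent and child a sibling-like k0, its estimate of the unshared genome. With two grown women, I would inspect shared segments and local mismatch rates before believing it.

For that mistake to occur, though, one of the pair has to be the other's parent. These girls both died well before puberty, so neither had a child. Full sisters are the only first-degree relationship left, and the ordinary reading is sound. I would report them as sisters and put them in one generation without further tests.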